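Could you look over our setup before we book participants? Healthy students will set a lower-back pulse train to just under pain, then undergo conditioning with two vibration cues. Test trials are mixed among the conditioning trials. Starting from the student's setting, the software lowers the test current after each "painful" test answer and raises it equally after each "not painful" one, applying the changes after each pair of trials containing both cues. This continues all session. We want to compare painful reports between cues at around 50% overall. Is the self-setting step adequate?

Yes, it is adequate for the job you have given it.

Trouble arises in this kind of conditioning when the participant's setting fixes the test current for a block. A train set just below pain is then called painful on about three quarters of test trials. Control over the stimulus might explain that, or the test context might.

Your participants supply only a starting value. From there, the current follows their answers to computer-delivered test trains among the conditioning trials. Equal upward and downward steps balance when half of those answers are "painful". If the opening level hurts too often, for either reason, the software brings it down. You have no need to remove pulses or lower the self-set target in advance.

Run it as designed. Randomize cue order within each pair, keep the current identical for the two members, and log currents and answers as usual. For each student, subtract the proportion painful after the cue paired with painless trains from the proportion after the cue paired with pain. Go ahead and book your participants.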